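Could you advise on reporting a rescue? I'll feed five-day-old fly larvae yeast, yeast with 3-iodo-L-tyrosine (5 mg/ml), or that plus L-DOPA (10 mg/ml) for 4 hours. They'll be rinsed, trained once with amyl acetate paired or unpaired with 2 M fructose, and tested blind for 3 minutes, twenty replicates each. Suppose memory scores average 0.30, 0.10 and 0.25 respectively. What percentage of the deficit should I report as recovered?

The inhibitor lowers the score from 0.30 to 0.10, and adding L-DOPA wins back 0.15 of that 0.20. If I imagine this later proving misleading, with all three groups having looked fine, which step would I have missed?

I'd look first at feeding, because nothing here measures the dose swallowed. If L-DOPA made the yeast unpalatable, larvae would take in less inhibitor and appear rescued. On a roughly proportional dose response, they would have to eat only about a quarter as much to account for the whole effect. That seems unlikely over four hours in yeast, which larvae eat avidly. There is also a direct explanation available, since 3-iodo-L-tyrosine inhibits tyrosine hydroxylase and L-DOPA enters the pathway just beyond that block. Some L-DOPA may oxidise in the food, but that would tend to limit the rescue.

Then I'd look at the test, where sluggishness or altered smell or taste could masquerade as altered memory. Comparing paired with unpaired training cancels a simple shift in odour preference, and rinsing removes drug-laden food before training. Severe motor impairment could still compress the scores, but I have no sign of that here, and it would change the explanation for the deficit while leaving the fraction recovered the same. Likewise, an L-DOPA-only group would matter for claiming that the drug acts solely by reversing the block, but it isn't needed for this calculation.

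I would report that L-DOPA recovered about 75% of the inhibitor-induced deficit in memory score, calculated as (0.25 − 0.10)/(0.30 − 0.10). I'd give the three means alongside it, with a bootstrap interval for the ratio, since the remaining 0.05 may not be distinguishable from full recovery. The rescued score is 83% of the control score, but 75% is the figure for the deficit recovered.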